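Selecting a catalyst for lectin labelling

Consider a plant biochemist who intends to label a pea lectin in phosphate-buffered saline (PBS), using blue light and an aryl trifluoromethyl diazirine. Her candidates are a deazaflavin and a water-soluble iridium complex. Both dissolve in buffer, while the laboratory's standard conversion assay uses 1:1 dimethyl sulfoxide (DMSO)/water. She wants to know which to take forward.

Compare the catalysts in PBS, with only the 2% DMSO carried over from stocks. One deazaflavin converts such a diazirine completely under those conditions, but falls short in 50% DMSO even with roughly triple the exposure. Hers need not behave identically, but if it does, the standard assay will undervalue it. Illuminate argon-sparged samples at 450 nm for 1, 2, 5 and 15 minutes. Measure the remaining diazirine by fluorine NMR, using an internal standard and a dark control. Of the catalysts that perform well, adopt whichever labels the lectin best.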